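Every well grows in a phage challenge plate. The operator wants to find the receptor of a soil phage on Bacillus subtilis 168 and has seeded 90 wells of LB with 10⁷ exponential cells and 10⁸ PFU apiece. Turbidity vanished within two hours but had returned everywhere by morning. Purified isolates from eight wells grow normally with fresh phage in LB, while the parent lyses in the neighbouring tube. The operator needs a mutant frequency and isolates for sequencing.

The likely cause is too many cells per well. Universal growth can also occur when the medium keeps receptor levels low, letting sensitive cells escape, and that calls for a search for conditions that give clearing. Here the parent lyses and the survivors are resistant on retesting. LB is selecting properly, so retain it throughout.

Repeat the plate with tenfold dilutions of the inoculum, keeping 10⁸ PFU in 200 µL per well. Choose the cell number, N, that leaves 20–80 of 90 wells clear. Calling that count K, calculate the frequency as −ln(K/90)/N. The original plate cannot supply an estimate because its K is zero.

Take survivors from independently grown cultures, streak them three times, reconfirm resistance and sequence them together with the parent. Test adsorption for ten minutes at MOI 0.01, expecting receptor mutants to leave almost all phage free. Confirm that complementation restores attachment and plaque formation.

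Experience with media is mixed and comes from few phage–host pairs, so check that the parent still lyses whenever you repeat the plate.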